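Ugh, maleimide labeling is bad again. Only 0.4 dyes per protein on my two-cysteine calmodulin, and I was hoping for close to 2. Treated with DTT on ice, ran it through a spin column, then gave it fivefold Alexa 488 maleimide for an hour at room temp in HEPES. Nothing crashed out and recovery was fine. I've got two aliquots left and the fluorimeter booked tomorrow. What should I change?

My best bet is DTT carryover, since one spin column can leave enough to consume your dye. Reduce one aliquot with 5 mM DTT for 30 minutes at room temperature, then use two columns in succession, without overloading them.

Label immediately at pH 7.0 to 7.5 with about 50 µM protein and 10 to 20 dyes per protein for two hours in the dark. Use fresh dye in dry DMSO, since hydrolyzed maleimide is the next suspect.

Remove free dye and check the ratio tonight. Calmodulin absorbs weakly at 280 nm, so the dye correction can badly skew it. Use a Bradford against unlabeled calmodulin instead, and recheck today's batch too.

If labeling stays low, check the last aliquot for free thiols with Ellman's reagent after reducing and desalting, then label overnight at 4 °C.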